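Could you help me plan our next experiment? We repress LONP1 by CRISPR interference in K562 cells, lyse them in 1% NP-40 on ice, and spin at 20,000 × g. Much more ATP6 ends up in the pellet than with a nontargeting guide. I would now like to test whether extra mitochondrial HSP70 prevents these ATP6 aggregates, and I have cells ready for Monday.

ATP6 spans the inner membrane, and your lysates met only mild detergent, so that pellet may contain readily dispersed material. Settle this before attempting rescue. On Monday, split control and depleted lysates and sonicate one portion in NP-40 before centrifuging, beginning with eight 5-second pulses on ice. Spin the pairs identically and compare pellet/(pellet + supernatant), confirming that aggregated TID1 remains pelleted and that SOD2 and VDAC dissolve. Pursue aggregation if the extra ATP6 resists. Otherwise, the phenotype you would be rescuing is detergent insolubility that sonication reverses.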